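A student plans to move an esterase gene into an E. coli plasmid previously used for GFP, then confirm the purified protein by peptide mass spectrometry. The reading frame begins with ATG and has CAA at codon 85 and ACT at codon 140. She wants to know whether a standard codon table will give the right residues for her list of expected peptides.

1. When does a codon table transfer poorly between genes?

It does so when it lists start strengths. In E. coli plasmid reporters, CAA and ACT are silent starts for GFP, yet beat GTG in lacZ and RFP respectively. Such strengths need verifying on the target gene.

2. Does that affect this esterase prediction?

No. Codons 85 and 140 are read during elongation, and their meanings don't depend on initiation strength.

3. What should she enter?

She should enter glutamine at 85 and threonine at 140, and calculate the peptide masses as usual.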